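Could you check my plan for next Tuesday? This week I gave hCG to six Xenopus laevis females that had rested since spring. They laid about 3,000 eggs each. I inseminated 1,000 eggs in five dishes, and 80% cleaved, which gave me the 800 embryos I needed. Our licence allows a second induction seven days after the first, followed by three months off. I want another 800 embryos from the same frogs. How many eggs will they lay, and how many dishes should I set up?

Multiply this week's cleavage proportion by 0.65 before you work out anything else. That gives 0.52, so 800 embryos need 800 / 0.52, or about 1,540 eggs. Set up eight dishes of 200. Repeating your five dishes could leave you with only about 520 embryos.

You should have plenty of eggs, at roughly 3,000 per female again. The ovary contains oocytes at every stage, and one ovulation does not noticeably reduce the next. What is more likely to slip after seven days is the share of eggs that can be fertilised.

Spread the dishes over several females and keep their clutches apart, because any one can fail. Score the first divisions promptly, and inseminate more eggs if you are behind.

The fall in cleavage is less certain than the steady egg yield, and it may be milder, especially as the factor is an extrapolation at a starting rate as high as yours. Record both weeks over several cycles, with rested females sharing the same sperm, and then substitute your own ratio.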